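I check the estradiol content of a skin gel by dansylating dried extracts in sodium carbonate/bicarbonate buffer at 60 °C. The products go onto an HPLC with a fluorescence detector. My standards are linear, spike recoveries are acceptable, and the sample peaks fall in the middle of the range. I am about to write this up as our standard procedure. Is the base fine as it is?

Dansylation yield depends on the base, and carbonate buffer is the established choice, so keep it. Trouble arises when people must keep salts out of an electrospray source and substitute DMAP alone, which can lose around a third of the product. They should try quinuclidine in acetonitrile first, checking it against carbonate because the evidence is modest. You detect by fluorescence, so you have no ion source to protect and no reason to replace the buffer. Write up the procedure as it stands, with your usual blanks and controls.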